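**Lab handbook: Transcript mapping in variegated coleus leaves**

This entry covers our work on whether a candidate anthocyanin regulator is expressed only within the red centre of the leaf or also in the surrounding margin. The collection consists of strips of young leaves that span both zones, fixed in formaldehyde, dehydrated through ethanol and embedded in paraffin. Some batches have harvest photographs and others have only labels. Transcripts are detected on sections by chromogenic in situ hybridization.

These strips have been embedded but not yet dewaxed, so they may still hold their red pattern. Snapdragon petal pigments can survive to this stage, only to disappear in dewaxing and subsequent washes. That observation is qualitative and may not extend to coleus, so test each batch.

1. **Keep blocks that lack harvest photographs.** They may contain their own reference. For new material, take backup photographs and omit eosin, which can mask red pigment.
2. **Cut across the red edge, mount, dry and inspect unstained in brightfield.** Look for red in the expected layers, none in the margin, and agreement between serial sections. These checks help expose pigment movement.
3. **Photograph every experimental section while it is still in wax.** This is the essential step, because a surface view of a living leaf is hard to match to a shrunken slice. Lock exposure and white balance, capture wide and close views with veins, and log position and orientation so that you can return to them.
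4. **Review the pictures before dewaxing.** Extracted colour cannot be recovered.
5. **Hybridize as normal, with a sense control.** This shows whether remaining pigment resembles stain.
6. **Image the same fields and register them on veins and hair bases.** Registering on the red edge would build agreement into the result.
7. **Score the two edges independently in several leaves.** Count the intervening epidermal cells. Measure registration error at spare landmarks, since offsets below it cannot be resolved.
8. **Interpret gaps cautiously.** Red cells may have stopped transcribing the gene earlier. Claims at the scale of a few cells also need comparison with fresh tissue, because the positional accuracy of retained colour is unknown.

If a batch shows absent or diffuse colour, map it using fresh leaf photographs and identifiable veins. Leaf age, fixative and solvent time may all affect retention.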